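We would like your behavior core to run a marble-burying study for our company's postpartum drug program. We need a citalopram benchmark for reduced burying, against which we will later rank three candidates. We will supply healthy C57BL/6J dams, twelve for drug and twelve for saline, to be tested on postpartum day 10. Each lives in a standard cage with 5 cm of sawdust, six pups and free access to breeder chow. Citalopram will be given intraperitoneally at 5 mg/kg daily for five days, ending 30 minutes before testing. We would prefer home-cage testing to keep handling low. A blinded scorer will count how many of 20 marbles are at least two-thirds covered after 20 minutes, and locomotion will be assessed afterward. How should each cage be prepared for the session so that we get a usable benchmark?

What could make the count reflect something other than citalopram's effect on digging? Bedding depth is adequate, and blinding protects the scoring. Sedation should show in the locomotor test. A familiar cage is acceptable too, since mice dig readily without novelty.

What else competes for the dam's 20 minutes? Her litter does. If she nurses, saline counts could be too low to show a reduction. If she heaps sawdust around the nest or defends it, she could cover marbles for maternal reasons. Citalopram might shift either behavior, and a later locomotor test would not reveal that.

Would removing the pups simply exchange one problem for another? It might, because separation can provoke searching and digging. However, I can make separation brief and identical across groups, whereas I cannot control when a dam nurses. Ten-day-old pups tolerate a short absence if kept warm.

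Could the drug fail even in a well-prepared cage? The dose is modest, and serotonin autoreceptors initially oppose reuptake blockade, with adaptation possibly incomplete at five days. Lactation may also lower baseline burying. Neither rules out an effect, but I cannot assume a large one.

So how would I prepare each cage? I would keep the dam with her litter after the last injection, then move the pups and nest to a warmed container out of earshot five minutes before testing. With the dam briefly in a holding cage, I would remove food and water, level her own sawdust to 5 cm, and set out 20 clean marbles in a four-by-five grid. The family would be reunited straight after locomotor testing.

I am fairly confident this gives an interpretable count, and moderately confident citalopram will lower it. My one precaution is a small pilot in separate dams, confirming that saline burying leaves room for a reduction and that this dose produces one.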